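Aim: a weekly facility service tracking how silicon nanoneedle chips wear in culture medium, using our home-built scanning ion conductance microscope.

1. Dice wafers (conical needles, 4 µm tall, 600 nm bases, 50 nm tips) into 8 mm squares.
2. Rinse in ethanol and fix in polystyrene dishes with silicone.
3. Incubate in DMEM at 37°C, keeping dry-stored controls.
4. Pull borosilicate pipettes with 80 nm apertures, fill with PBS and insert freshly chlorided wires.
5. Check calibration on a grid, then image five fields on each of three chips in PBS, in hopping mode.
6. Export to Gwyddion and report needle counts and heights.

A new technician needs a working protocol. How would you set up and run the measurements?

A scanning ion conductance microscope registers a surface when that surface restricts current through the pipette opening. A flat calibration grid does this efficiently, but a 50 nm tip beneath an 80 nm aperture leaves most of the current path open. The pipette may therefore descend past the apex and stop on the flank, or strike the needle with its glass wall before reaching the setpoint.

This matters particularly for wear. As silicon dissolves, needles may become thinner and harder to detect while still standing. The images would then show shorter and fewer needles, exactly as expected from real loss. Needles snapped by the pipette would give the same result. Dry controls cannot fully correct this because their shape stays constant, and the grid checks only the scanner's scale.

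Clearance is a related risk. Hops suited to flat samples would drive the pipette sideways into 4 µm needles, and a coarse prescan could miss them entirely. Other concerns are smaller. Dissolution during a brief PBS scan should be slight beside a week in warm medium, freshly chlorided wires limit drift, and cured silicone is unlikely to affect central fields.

The remaining question is whether a vertical pipette can sense even an unworn needle. Tapering from 600 nm to 50 nm over 4 µm puts the wall about four degrees from the direction of approach. With the apex too small to cover the opening and the flank nearly parallel to the pipette, the first surface to reach the setpoint may be the substrate. The error could then be the entire needle height, and an intact array would be reported as dissolved. Smaller pixels would sample the apex more often but would not make the walls obstruct more current. Approaching from the side would, because the aperture then faces a surface several micrometres long.

The protocol should therefore use a pipette and hopping axis inclined at about 33° above the chip. Clearing a 4 µm needle along that axis takes a little over 7 µm, so set hops of at least 8 µm and confirm the piezo travel. Each needle will hide about 6 µm of floor, which calls for rotating the chip if neighbours are obscured, and the data must be transformed into substrate coordinates before heights are read. Begin the weekly service once angled scans of a control chip match electron micrographs in count and height and leave the needles undamaged.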